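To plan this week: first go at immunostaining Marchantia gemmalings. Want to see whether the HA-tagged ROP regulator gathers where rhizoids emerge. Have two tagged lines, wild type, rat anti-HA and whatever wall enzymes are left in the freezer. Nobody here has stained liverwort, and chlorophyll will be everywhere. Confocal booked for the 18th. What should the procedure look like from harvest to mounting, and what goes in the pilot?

I'll try whole mounts of gemmae grown for 0, 24 and 48 hours to catch rhizoid emergence. Fix for an hour in 4% formaldehyde in PIPES/EGTA/magnesium buffer, with brief vacuum infiltration. Wash, digest with about 1% Driselase (or 1% cellulase plus 0.1% pectolyase), then permeabilize for an hour in 0.1% Triton.

Block in 3% BSA, incubate in anti-HA at 1:200 overnight at 4°C, then anti-rat 488 at 1:500 for three hours, washing well after each. Mount in antifade with spacers. Collecting 500 to 540 nm should exclude chlorophyll.

This week's pilot compares both lines and wild type at 15 and 40 minutes' digestion, plus secondary-only and anti-tubulin controls. Triton can strip peripheral membrane proteins despite formaldehyde. In case ours is susceptible, half the samples get fresh MBS crosslinker with 0.05% Triton: 400 µM for 20 minutes before fixation, then 200 µM in the fixative. If tubulin fails, I'll digest longer and add cold methanol or 1% Triton, leaving time to repeat before the 18th.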